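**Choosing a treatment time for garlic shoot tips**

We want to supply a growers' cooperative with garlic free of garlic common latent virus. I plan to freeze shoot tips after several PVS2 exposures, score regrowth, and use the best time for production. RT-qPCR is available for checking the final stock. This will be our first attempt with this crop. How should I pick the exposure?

Move the virus testing into your pilot, and pick by confirmed clean plants per tip cut. Regrowth alone cannot tell you whether a treatment removes anything.

Potato shows why this matters. There, freezing after ordinary or shortened PVS2 exposure gives plants that still carry Potato virus S. Going to 135 minutes occasionally gives a clean one, on slender evidence, while losing at least 95% of tips. The better route in potato is four weeks on 100 mg/L ribavirin, or failing that a heat pretreatment, followed by freezing after an ordinary exposure.

Those findings don't establish what garlic will do, and the long exposure's benefit is unproven outside that crop and virus. Check your ordinary exposure first, with a pretreated group alongside if you can, treating the potato recipe as experimental. If freezing has to work alone, compare the ordinary time with 135 minutes and use many tips. Don't read heavy losses as a sign of clearance.

Assay individual regenerants at three months and recheck negatives after three greenhouse months. If the ordinary exposure gives clean garlic, keep it. Adopt a harsher treatment only if your own tests show that it is needed and works.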